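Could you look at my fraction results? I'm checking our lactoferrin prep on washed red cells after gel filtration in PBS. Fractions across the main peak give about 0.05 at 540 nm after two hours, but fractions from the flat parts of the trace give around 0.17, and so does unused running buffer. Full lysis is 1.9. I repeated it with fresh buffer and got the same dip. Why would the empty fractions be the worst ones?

The lactoferrin is most likely protecting the cells. In protein-free PBS, washed red cells can lyse a little, probably against plastic and during mixing, and protein can suppress this. Your empty fractions simply show that background, about 6% of full lysis above the peak fractions. Unused buffer reads the same, which clears the column.

1. Compare running buffer, an empty fraction and a peak fraction, each with and without 0.1% BSA. If all read near 0.05 with BSA, use it throughout, keeping a BSA-free peak sample because albumin can mask weak lysis. Set that sample's zero with equimolar BSA in running buffer, since subtracting buffer alone would underestimate any lysis.
2. If buffer stays high, check its pH and osmolality, and try commercial PBS, fresher cells and gentler mixing.
3. If the dip persists, spike lysate into buffer and a peak fraction to check for lost signal.

Nothing here suggests your prep is hemolytic.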